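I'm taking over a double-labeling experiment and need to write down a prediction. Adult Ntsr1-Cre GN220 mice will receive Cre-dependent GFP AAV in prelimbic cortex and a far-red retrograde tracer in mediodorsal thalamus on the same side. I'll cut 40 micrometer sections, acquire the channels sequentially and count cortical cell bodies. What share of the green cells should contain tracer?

Bleed-through could fake double labeling, but well-separated dyes imaged sequentially make that unlikely. My instinct is to write "most of them", yet that comes from what this line does in primary cortex, and I'm injecting somewhere else. The link between a genetic label and a cell's wiring is a local finding. Move to another area and the label may attach to neurons wired quite differently.

Here the tracer selects cells by destination, while GFP selects them by Cre. If those two have come apart, overlap will be low, and I might blame my thalamic coordinates and repeat perfectly good surgeries.

In prefrontal cortex, GN220 can label rather few neurons, in layer 5a and not layer 6, that send dense axons to accumbens. So I should be ready for little overlap. But results aren't uniform across labs: a line listed as GN209 labels mainly layer 6 corticothalamic cells, with scattered layer 5 cells. Whether ancestry is responsible hasn't been tested, so my prediction stays provisional.

I'll verify GN220 against the colony records and keep adjacent sections for layer markers. Layer 5a cells should lie between the calbindin and Ctip2 bands, well above the FoxP2 band. I'll immunostain GFP, count the green cells and look for their axons in both accumbens and thalamus before judging either injection a miss.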